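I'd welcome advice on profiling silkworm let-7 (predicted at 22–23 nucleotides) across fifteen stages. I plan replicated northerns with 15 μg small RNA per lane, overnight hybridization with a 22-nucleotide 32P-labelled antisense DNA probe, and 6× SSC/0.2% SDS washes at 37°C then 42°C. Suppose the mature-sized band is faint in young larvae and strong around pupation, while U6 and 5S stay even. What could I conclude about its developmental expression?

A 22-nucleotide probe on a 23-nucleotide target still forms 22 base pairs. Even an offset that lost one terminal pair would lower the melting temperature by only a degree or two, from roughly 60°C or more in 6× SSC. Washing at 42°C leaves ample margin, so end variation could not turn a strong band faint.

Saturation is the other consideration. A typical hybridization contains roughly picomoles of probe, against probably femtomoles of let-7 per lane, so that signal should remain proportional to abundance. In contrast, 15 μg of small RNA may contain tens of picomoles of 5S, whose signal could flatten and conceal unequal loading. U6 is much less abundant, however, and its evenness on an unsaturated exposure makes a hidden severalfold loading difference unlikely. Any saturation of let-7 itself would understate the rise.

The supported conclusion is that mature let-7 is developmentally regulated, being scarce in young larvae and accumulating around pupation relative to other small RNAs. Phosphorimager measurements normalized to U6 would give the size of the change. This describes steady-state abundance averaged over the sampled tissues, with timing that fits a role in metamorphosis without establishing one.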